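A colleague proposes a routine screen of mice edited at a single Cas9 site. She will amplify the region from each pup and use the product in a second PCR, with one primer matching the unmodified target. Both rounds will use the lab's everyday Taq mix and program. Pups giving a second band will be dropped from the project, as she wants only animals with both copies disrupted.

Tune the second reaction on known templates before dropping any pup. Everyday mixes usually supply 1.5 mM MgCl₂, at which a wild-type primer can still amplify alleles carrying small insertions or deletions. As written, the plan risks excluding the very animals she wants, and she would never find out, because excluded pups go unsequenced.

For mouse targets, 0.8–1.0 mM MgCl₂ removes the signal from most indels near the cut. Annealing hotter in her present mix may be enough instead. Experience varies among labs, so she should compare the two on her own locus.

She needs first-round products from a wild-type animal and a sequenced one-base mutant, plus a 1:99 blend of the two. All three should go through a temperature gradient that includes Tm +4 °C and a magnesium series from 0.75 to 1.5 mM, built from magnesium-free buffer. Steps of 0.05 mM matter at the bottom, where wild type itself can fail.

She should then screen, with those controls, wherever the blend reproducibly amplifies and the mutant does not, and sequence every pup lacking the inner band.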